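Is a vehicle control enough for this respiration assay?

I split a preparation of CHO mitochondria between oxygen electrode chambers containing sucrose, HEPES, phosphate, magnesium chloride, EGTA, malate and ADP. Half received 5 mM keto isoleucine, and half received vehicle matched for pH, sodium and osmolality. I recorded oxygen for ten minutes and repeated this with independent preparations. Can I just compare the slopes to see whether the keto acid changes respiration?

Yes, you can. In complete culture medium, millimolar keto isoleucine can deplete riboflavin before use, leaving treated and control cells with different vitamin supplies. You would then measure riboflavin in both finished media before interpreting respiration. Your buffer contains no riboflavin, however, so there is no supply for the additive to deplete and nothing to match.

Take the slope over the linear part of each trace, subtract instrument background, and normalize to mitochondrial protein. Then compare treatment with vehicle, pairing the results by preparation.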